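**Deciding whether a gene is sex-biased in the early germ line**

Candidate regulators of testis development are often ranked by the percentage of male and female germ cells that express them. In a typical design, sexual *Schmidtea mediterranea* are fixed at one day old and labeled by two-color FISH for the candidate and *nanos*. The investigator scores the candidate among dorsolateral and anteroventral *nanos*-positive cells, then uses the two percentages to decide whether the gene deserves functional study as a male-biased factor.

Include *piwi-1* as a third probe, and calculate both percentages among cells positive for *nanos* and *piwi-1* together. Virtually all dorsolateral *nanos* cells meet this definition, but only about 40% of anteroventral ones do. The others are thought to be somatic. A gene expressed in every germ cell and nowhere else would thus seem to mark all male cells and a minority of female cells, creating a false sex bias.

Read each channel independently in single optical sections, assigning signals to DAPI-stained nuclei. Accept an absence of *piwi-1* only where surrounding neoblasts are clearly labeled. For each region of each animal, calculate:

Percentage expressing = 100 × (cells with candidate, *nanos* and *piwi-1*) / (cells with *nanos* and *piwi-1*).

Simply rescaling the old denominator is unsafe, because the excluded cells might express the candidate too. Nor should *klf4l* define the population, as it selects a subset comprising just over half the female germ cells. Support for these approximate fractions is limited and specific to this age and strain, so record the *nanos*-only cells as a check.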